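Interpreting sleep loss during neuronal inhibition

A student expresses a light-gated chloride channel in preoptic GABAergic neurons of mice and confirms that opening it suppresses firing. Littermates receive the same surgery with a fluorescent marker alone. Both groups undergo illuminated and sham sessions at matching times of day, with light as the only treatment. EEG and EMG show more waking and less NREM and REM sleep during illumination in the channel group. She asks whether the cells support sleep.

Calculate each mouse's light-minus-sham difference, and compare those differences between groups. Similar sleep loss needs extra care when GluCl is activated with ivermectin, since 10 mg/kg intraperitoneally can cause it without any silencing. Such work requires validating a dose near 5 mg/kg, with 2.5 mg/kg probably too low. Here light opens the channel and no drug is given, so there is no ivermectin dose to establish. The littermates already account for surgery and illumination. If the channel group loses reliably more sleep, conclude that these neurons help sustain it.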